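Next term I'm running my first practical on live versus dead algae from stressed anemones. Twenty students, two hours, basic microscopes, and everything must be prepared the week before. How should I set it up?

I'd use Aiptasia and Evans blue, keeping the anemones alive until class and letting students extract the algae. Live algae keep best inside their host, whereas unfixed suspensions deteriorate over a week.

The week before, set up twelve control and twelve stressed anemones in aerated seawater at 35 ppt, on a twelve-hour light cycle. Hold controls at 25°C and put the others on an aquarium heater at about 32°C for the final three to five days, or the whole week at 31°C if nobody can adjust it. Cover the tanks against evaporation. Pilot this beforehand, because strains vary and you want paler animals that still contain algae.

Make a dead control by heating extracted algae at 60°C for 15 minutes, then refrigerate it. Prepare filtered 0.5% Evans blue and check that it clearly stains these cells on the classroom microscopes. Give each of ten pairs a coded anemone from each treatment, dead control, dye, seawater, tubes, plastic pestles, droppers, slides, coverslips, gloves and eye protection. Evans blue is a possible carcinogen, so dispense it ready-made.

If you need everything in tubes a week ahead, stress the animals earlier, fix their extracted algae in 10% formalin, and use trypan blue instead, with the same precautions. Symbionts fixed alive can still exclude it, while already dead ones turn blue. Use two parts 0.4% dye to three parts suspension for five minutes. Storage may weaken the difference, so pilot it with healthy and heat-killed cells fixed for a week. Fix the cells and wash out the formalin yourself in a fume hood, treating the pilot the same way.

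Allow 15 minutes for introduction, 25 for extraction and staining, 15 for learning the controls, 35 for counting, and 30 for pooling results and cleanup. With live anemones, students gently grind a few tentacles in five drops of seawater, mix four drops with one of Evans blue, and wait ten minutes. At 400×, they score 100 cells per sample as brown (intact), blue (membrane damaged) or uncertain. Project reference photographs, since blue over brown often looks olive, and point out that the long capsules are stinging cells.

Expect stressed anemones to have fewer algae, with most of the remainder still unstained, because bleaching largely involves losing cells. For a dependable contrast, also have students count a half-and-half mix of healthy and killed cells. Keep photographs from your pilot so that they can still score something if the animals die.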